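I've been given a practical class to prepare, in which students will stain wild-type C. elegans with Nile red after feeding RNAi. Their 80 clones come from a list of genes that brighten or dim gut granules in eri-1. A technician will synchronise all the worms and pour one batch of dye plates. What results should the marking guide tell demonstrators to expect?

Uneven preparation by beginners is the obvious concern, but the technician is doing that part.

My answer key, though, would be copied from a hypersensitive system and applied to a normal one. An intervention that bites harder and spreads further can tip a balance of opposing influences the other way. RNAi in eri-1 is both deeper and more effective in neurons, so for either reason a listed dimmer might brighten the students' worms. A key saying "as listed, but fainter" would penalise a correct observation.

The guide will say that eri-1 is more than wild type with the volume raised. Demonstrators should expect many reduced effects and, separately, a handful of opposite ones, occasionally striking. Four or so is only a rough guess, and I can't say which clones. Any group with a contrary result should keep it and repeat both strains together, each against its own empty vector. Confidence intervals on opposite sides of zero will count as a reversal. Their extension exercise will be to thin the RNAi bacteria with empty-vector culture and see whether eri-1 then behaves like wild type, which would suggest depth. If it doesn't, they should compare knockdown confined to gut or neurons.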